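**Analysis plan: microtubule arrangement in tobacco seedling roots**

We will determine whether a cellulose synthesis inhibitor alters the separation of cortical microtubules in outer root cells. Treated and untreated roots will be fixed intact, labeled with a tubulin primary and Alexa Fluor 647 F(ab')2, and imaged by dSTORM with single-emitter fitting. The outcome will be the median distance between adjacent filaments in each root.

Secondary concentration will be settled before any distances are measured, because the customary 1-10 µg/mL can bury root filaments in background and simultaneous blinks. With primary fixed at 1 µg/mL, pilot roots will receive 0.02, 0.04, 0.1 or 0.4 µg/mL secondary. Both groups will then use whichever gives the finest localization precision, accounting for background, without fragmenting filaments. We anticipate 0.04-0.1 µg/mL. That range comes from Arabidopsis and has not held uniformly across laboratories, so the analyst must verify separate blinks and continuous filaments in tobacco before proceeding.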